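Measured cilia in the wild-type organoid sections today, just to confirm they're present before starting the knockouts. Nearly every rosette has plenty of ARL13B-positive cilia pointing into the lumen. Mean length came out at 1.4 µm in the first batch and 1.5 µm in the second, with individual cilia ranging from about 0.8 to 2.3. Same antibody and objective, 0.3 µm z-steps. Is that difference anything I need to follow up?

No, that doesn't need following up. A 0.1 µm difference is small against your 0.8 to 2.3 µm spread and well below your z-step, so cilium orientation or where you place the endpoints could easily account for it. Those lengths are normal for neural progenitors, and plentiful ARL13B-positive cilia facing the lumen are just what you wanted to see. Go ahead with the knockouts.

For the later comparison, keep these sections as your reference, use the same imaging settings and treat the organoid as your replicate. If a knockout seems to lose cilia, confirm with a second marker such as acetylated tubulin, since some mutants lose ciliary ARL13B but keep the cilium.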